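Dose an Arabidopsis flower bud daily with potassium iodide, and its petals lose hydrogen peroxide, as intended. For unknown reasons, their signal for another oxidant, superoxide, rises. Any change in cell shape now has two possible authors. A reagent chosen for one job may be doing a second that bears on the same result.

Drug screening offers a comparable puzzle.

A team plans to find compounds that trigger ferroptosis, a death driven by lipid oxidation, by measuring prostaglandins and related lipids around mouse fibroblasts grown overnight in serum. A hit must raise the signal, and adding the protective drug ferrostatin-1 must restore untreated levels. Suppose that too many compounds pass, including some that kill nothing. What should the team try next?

This test reads a drug's whole effect as evidence for one process, so a second action could manufacture hits. As with iodide, there is one, though the cases need share no chemistry. Ferrostatin-1 can lower prostaglandin release from healthy cells, possibly because making prostaglandins requires lipid peroxides. An unrelated rise, offset by this fall, would pass for ferroptosis.

The team should retest with two more conditions. One is ferrostatin-1 alone. A convincing hit kills cells and raises prostaglandins well above untreated levels, yet with ferrostatin-1 present spares the cells and barely raises prostaglandins above this new baseline. The other is medium incubated without cells, since living cells consume lipids already in it and dying cells leave them behind. Only lipids that exceed both this medium and untreated cultures should be scored as released.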